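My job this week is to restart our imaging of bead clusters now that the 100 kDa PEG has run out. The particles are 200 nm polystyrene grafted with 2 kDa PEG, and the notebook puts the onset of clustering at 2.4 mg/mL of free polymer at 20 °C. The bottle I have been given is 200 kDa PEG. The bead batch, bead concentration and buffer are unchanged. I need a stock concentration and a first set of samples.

The replacement is 200 kDa, so both the old and new coils are large compared with the grafted layer. Dose estimates go badly wrong on these beads when the free chains are short, around 2–8 kDa. Those can need 40–50 times the mass concentration, possibly because they enter the coat and its repulsion hides their short-ranged attraction. I am moving to longer chains, so ordinary scaling is a reasonable guide.

The hard-sphere contact attraction is about 2πRnδ² in kT, with bead radius R, chain number density n and coil radius δ. Doubling the chain mass halves n at fixed mass concentration and makes δ about 1.5 times larger. Onset should therefore fall slightly, to around 2.1 mg/mL. Overlap scaling gives about 1.4 mg/mL.

I will make 10 mg/mL stock and bracket both estimates with 0, 0.5, 1, 1.5, 2, 3 and 4 mg/mL at 20 °C. Long-chain clusters can develop slowly without settling, so I will image them over two weeks and check that they break up on dilution.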